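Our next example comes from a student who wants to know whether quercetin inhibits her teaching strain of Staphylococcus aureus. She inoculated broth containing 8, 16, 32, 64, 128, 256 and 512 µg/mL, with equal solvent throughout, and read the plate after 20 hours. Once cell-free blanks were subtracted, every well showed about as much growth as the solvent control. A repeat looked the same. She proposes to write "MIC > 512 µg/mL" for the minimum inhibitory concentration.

Is she entitled to that? Recall that some flavonols inhibit only within a narrow window, with growth returning at two to four times the MIC. Someone who tests only a high concentration can therefore miss activity below it. But she covered 8–512 µg/mL in twofold steps and found growth in every well, so she skipped no window in that range. Her entry is right as it stands. Laboratories get differing results with quercetin, so check your own strain before borrowing her number.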